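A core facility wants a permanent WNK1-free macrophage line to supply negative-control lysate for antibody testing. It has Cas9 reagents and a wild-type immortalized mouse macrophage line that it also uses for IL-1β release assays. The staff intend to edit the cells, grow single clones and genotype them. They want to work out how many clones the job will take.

A hasty calculation would equate the fraction of cells edited on both alleles with the fraction of clones that are null, and so promise knockouts that may never appear. A cell must grow into a colony before anyone genotypes it.

Let e be the fraction of cells made null, and s their chance of forming a colony relative to other cells. Nulls contribute colonies in proportion to es, and the rest in proportion to 1 − e. The null frequency is therefore p = es/(es + 1 − e), and the chance of at least one null among n clones is 1 − (1 − p)^n. As s approaches zero, so does p, and picking more colonies achieves little.

Here s is probably small. WNK1 helps restore lost chloride and potassium, and losing those ions promotes NLRP3 activation and pyroptosis. Removing that pathway should raise s, which leads to this procedure:

1. Confirm that the inflammasome is dispensable, as it is for control lysate. Otherwise, use Cre deletion in floxed cells without cloning.
2. Obtain immortalized macrophages lacking NLRP3, ASC or caspase-1. This choice matters most.
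3. Introduce lentiviral Cas9-GFP with Wnk1 exon 1 guides, sort fluorescent cells and grow single clones.
4. Assume p is roughly 0.2 and screen 30–40 clones, expecting about six to eight nulls. Revise p after the first batch.
5. Verify candidates by sequencing and by immunoblotting with an established antibody, using a gradient gel and overnight cold transfer. Bank control clones from the same parent.

The evidence for low s is limited, and death during cloning is inferred. You can check for selection by following disruptive alleles over time in edited pools from both backgrounds.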